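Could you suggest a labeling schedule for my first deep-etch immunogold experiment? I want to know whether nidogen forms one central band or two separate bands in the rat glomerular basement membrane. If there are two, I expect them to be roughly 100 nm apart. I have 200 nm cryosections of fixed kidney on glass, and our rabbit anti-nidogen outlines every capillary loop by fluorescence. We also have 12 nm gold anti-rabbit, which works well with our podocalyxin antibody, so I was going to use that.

Plan on three antibody layers, and order unconjugated goat anti-rabbit IgG and 12 nm gold anti-goat IgG. Your present conjugate may leave the basement membrane almost empty, probably because bulky gold reagents move poorly through cross-linked matrix. Neither fluorescence nor an exposed protein like podocalyxin tests that access. An unconjugated bridge may reach the buried primary and present more sites that gold can bind.

Use IgG-free BSA, since anti-goat antibodies can recognize bovine IgG, and avoid goat serum, which the gold would bind. Work at room temperature except where noted.

1. Refix the sections for 20 minutes in 4% paraformaldehyde, wash, and quench in PBS containing 50 mM glycine.
2. Block overnight at 4°C in 2% BSA/PBS.
3. Incubate with anti-nidogen in blocking buffer overnight at 4°C, then give three 20-minute PBS washes.
4. Add the unconjugated goat anti-rabbit bridge. Try two to three hours at the concentration of your fluorescent secondary, then repeat the washes.
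5. Add gold anti-goat, about 1:15 in blocking buffer, for two hours.
6. Give three 10-minute PBS washes and fix in 2% glutaraldehyde before deep-etch processing.

Titrate the bridge by counting particles per length of membrane against controls lacking either primary or bridge. Keep podocalyxin as a check that the new reagents work. Also label a parallel section with your original two layers, because the evidence for bridging is qualitative and comes from one matrix protein. If possible, check the pattern by super-resolution fluorescence on identically prepared sections.

Antibody size suggests that the bridge adds up to roughly 10–15 nm between epitope and particle. That is acceptable for bands 100 nm apart, but do not interpret separations of 10–20 nm.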